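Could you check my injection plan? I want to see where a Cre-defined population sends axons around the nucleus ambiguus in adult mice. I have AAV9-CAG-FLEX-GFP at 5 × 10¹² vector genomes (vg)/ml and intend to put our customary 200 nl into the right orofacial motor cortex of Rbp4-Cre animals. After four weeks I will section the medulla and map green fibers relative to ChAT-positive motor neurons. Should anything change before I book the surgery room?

You can go ahead as planned. Dose becomes a special concern in ambiguus work when AAV is injected into the ventrolateral medulla itself. Sudden toxicity has been reported there two to three weeks after surgery, which is why reporter stocks are diluted about tenfold for that target. Your pipette goes into the cortex, and the medulla is only where you will image the axons. You therefore have no reason to adopt the lower medullary dose.

Deliver your customary 200 nl slowly into layer 5, which gives 1 × 10⁹ vg, and wait five minutes before withdrawing. Provide normal postoperative care and perfuse at four weeks. Include a Cre-negative littermate to check that expression depends on Cre.

Cut the cortex as well as the brainstem, so that you can confirm that the labeled cell bodies lie in the intended area. Then stain the medullary sections for GFP and ChAT, outline the nucleus ambiguus, and map the fibers within it and in the surrounding reticular formation.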